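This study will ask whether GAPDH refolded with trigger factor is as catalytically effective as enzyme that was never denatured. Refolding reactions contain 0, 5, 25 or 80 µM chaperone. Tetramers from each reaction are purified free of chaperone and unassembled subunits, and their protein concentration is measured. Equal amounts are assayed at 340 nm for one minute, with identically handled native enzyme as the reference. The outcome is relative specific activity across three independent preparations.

The analysis will use initial rates. Early slopes can understate refolding when an aliquot contains unassembled subunits together with a chaperone that keeps rebinding them, since activity then develops during the assay. Here the assayed material consists of purified tetramers. Assembly is complete and no chaperone enters the cuvette, so the one-minute recording is appropriate.

We will fit a straight line to the initial linear region of each trace and subtract the slope of an enzyme-free blank. The corrected slope will be converted to NADH production using an extinction coefficient of 6,220 M⁻¹ cm⁻¹, the path length and the assay volume. Dividing by the mass of GAPDH will give specific activity in µmol per minute per milligram.

Relative specific activity will equal 100 × refolded specific activity/native specific activity. Technical replicates will be averaged within each preparation, and we will show all three preparation values with their mean and standard deviation. These values describe the quality of the isolated tetramers and will not be presented as the fraction of starting protein recovered.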